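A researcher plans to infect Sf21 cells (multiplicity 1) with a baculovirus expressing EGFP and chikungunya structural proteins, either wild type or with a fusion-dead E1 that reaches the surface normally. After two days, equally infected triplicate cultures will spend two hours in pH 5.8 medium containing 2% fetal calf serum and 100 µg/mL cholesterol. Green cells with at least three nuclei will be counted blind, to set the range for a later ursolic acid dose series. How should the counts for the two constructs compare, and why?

Chikungunya E1 at the cell surface fuses neighbouring membranes when the pH falls to about 6 or below, helped by cholesterol. Infected Sf21 cells also display the baculovirus fusion protein GP64, which could obscure the comparison if it were triggered too. However, GP64 needs roughly pH 5.5 or lower for substantial cell fusion, so pH 5.8 activates E1 while leaving GP64 largely inactive. Any slight GP64 contribution is shared by the equally infected cultures.

The wild-type construct should therefore give many green syncytia with three or more nuclei, and the fusion-dead construct few or none. The difference reflects E1 activity and sets the upper and lower limits for the ursolic acid series.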